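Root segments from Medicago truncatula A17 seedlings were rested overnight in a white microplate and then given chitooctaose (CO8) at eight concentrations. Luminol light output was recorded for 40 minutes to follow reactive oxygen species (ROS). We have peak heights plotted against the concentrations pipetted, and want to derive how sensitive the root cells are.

Cells encounter only what root chitinases leave intact. Assuming first-order loss, C(t) = C₀exp(−kt), where k = ln(2)/half-life. With a half-life near 10 minutes, the mean fraction remaining, (1 − exp(−kT))/(kT), is about one third for T = 40 minutes. The curve therefore understates sensitivity. Rescaling fails because the burst comes early and larger fragments remain active.

It follows that we must reduce k during exposure. Pretreat with 1 mM acetazolamide, a chitinase inhibitor, for 30 minutes, and include it again with CO8. Expect a stronger burst. Report apparent EC50 values with inhibitor and with solvent alone.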